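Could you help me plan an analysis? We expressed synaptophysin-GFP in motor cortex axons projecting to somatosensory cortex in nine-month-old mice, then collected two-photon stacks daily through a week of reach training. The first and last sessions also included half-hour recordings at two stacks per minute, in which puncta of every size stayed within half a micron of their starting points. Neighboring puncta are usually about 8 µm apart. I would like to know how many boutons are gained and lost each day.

You can match puncta from one day to the next in the ordinary way. That approach goes wrong in developing axons, where even large puncta travel, split and merge within minutes, and each relocation gets scored as both a loss and a gain. Your animals are adults, and your own recordings show the puncta holding their positions at both ends of training.

1. Register consecutive stacks using vessels and axonal branch points, and keep segments that are clearly visible in both.
2. Detect puncta in 3D with unchanged settings. Drop sessions with bone regrowth or a shift in mean punctum brightness.
3. Fix one matching radius. About 2 µm sits comfortably above your positional scatter and below your bouton spacing.
4. Score unmatched earlier puncta as lost and unmatched later puncta as gained.
5. Divide each count by the number present on the earlier day, and multiply by 100.

Summarize these daily percentages for each mouse, and report them as bouton elimination and formation across training.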